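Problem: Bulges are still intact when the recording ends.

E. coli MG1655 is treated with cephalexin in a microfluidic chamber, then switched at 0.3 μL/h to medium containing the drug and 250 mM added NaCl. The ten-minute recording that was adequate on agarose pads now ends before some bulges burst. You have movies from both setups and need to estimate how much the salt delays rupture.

Possible cause: Salt may protect the cells, but perfusion alone can also lengthen lifetimes. An attached bulge grows toward rupture because its tension, pR/2, rises with radius R at turgor pressure p. Flow can detach it, after which it persists without growing and says little about its parent cell. A comparison with pads credits all of this to salt, however long you record.

Remedy:

1. Most importantly, run a control without added NaCl in the same chamber type, at 0.3 μL/h, with the same drug and medium switch. Measure the salt effect against this control.
2. Image at least every two seconds, allowing for lifetimes of tens of minutes.
3. Start timing when the fitted radius exceeds a fixed, resolvable threshold, such as 0.2 μm. For cells with several bulges, time the first to rupture.
4. Watch each bulge's connection. Score detachment when a gap appears or the bulge moves independently, then record the fates of bulge and body separately. Inspect any bulge that stops growing.
5. Stop timing at rupture, and take the radius from the previous frame. Tally separately any events shorter than one frame or one second, whichever is longer. Censor bulges that wash away or remain at the end.
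6. Give the detached fraction for each condition, and show lifetimes with and without detached bulges. Analyze detachment as a competing outcome, because merely discarding it preferentially removes bulges that lasted long enough to detach.
7. Use bootstrap intervals and distribution-free tests, as lifetimes are roughly exponential.

Verification: Evidence for the flow effect is limited, and these scoring rules are precautions rather than a validated correction. Plot radius against time for the longest survivors. A plateau after separation points to detachment. If attached control bulges also outlast those on pads, look for other platform differences and repeat with flow reduced or stopped.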